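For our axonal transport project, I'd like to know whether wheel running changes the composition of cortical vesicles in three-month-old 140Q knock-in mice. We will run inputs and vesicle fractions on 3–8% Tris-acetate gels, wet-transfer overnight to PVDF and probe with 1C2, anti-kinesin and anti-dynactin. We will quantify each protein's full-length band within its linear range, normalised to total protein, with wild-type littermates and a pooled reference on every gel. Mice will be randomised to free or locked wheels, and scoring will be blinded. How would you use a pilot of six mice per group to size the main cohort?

Six mice per group will give you a rough estimate of variability and a poor estimate of the running effect. Sizing on the observed difference risks an underpowered cohort, because a promising pilot result is often partly luck. Even the standard deviation pooled across two groups is uncertain, with the true value plausibly between 0.7 and 1.75 times your estimate.

The assay itself looks sound. Because 1C2 strongly favours expanded polyglutamine, it cannot compare huntingtin abundance between genotypes, but your question compares running and locked-wheel knock-ins, with wild types showing antibody specificity. Inherited repeat length could alter the signal per molecule, although randomisation makes that a source of scatter that the pilot will sample. Locked wheels account for cage enrichment, and your inputs help distinguish vesicle recruitment from altered expression. Poor transfer of full-length huntingtin is unlikely to favour either group, given the gel chemistry, overnight transfer and pooled reference.

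For the calculation, take one normalised, log2-transformed value per mouse for each protein and pool the within-group standard deviations of the two knock-in groups. Multiply by about 1.3, which gives roughly an upper 80% confidence limit. For 80% power, with a two-sided 5% error rate shared across three proteins, the number per group is about 21 times the squared ratio of that deviation to the smallest difference you care about, plus one or two mice. As an illustration, a pilot deviation of 0.25 and a target increase of 25%, or 0.32 log2 units, call for about 23 mice per group.

I would run the pilot as designed, choose the smallest worthwhile change before unblinding, and size the main cohort on the most variable of the three proteins, whether or not the pilot means differ.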